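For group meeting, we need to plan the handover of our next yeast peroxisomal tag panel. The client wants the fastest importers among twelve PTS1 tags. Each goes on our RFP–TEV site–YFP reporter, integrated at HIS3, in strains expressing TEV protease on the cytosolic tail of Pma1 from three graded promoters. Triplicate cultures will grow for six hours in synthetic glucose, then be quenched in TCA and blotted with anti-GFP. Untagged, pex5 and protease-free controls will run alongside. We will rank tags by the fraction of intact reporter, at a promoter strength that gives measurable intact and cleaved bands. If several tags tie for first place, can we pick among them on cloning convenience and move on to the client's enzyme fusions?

We are reading a race between import and cleavage, so a tag that gets the reporter out of the cytosol sooner should leave more of it intact. A tie could mislead us if the protease were so weak that every decent tag escaped. But we have three promoter strengths and will rank where both bands are measurable, which gives faster tags room to show themselves. Tags could also converge because a shared step in import becomes limiting, though then neither offers a speed advantage in this system.

What else changes when we swap tags? The locus, reporter and cleavage site stay the same, and the tag sits a whole YFP away from that site, so altered cleavage seems unlikely. Expression might vary, but a within-lane fraction largely absorbs that. A different C terminus could change stability, and losing cleaved product would flatter a tag. However, the cleaved YFP keeps its PTS1 and can still be imported, so among good tags both species should end up sheltered. We cannot exclude a small bias, but it is unlikely to put a poor importer at the top.

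Could the protease reach reporter that has already been imported? Anchoring it on Pma1 should keep it out of peroxisomes, and TCA should stop cleavage during lysis. The untagged and pex5 controls show how much survives without import, while the protease-free strain reveals unrelated breakdown. Six hours in glucose gives us modest peroxisome capacity, but every tag faces the same conditions. The client's enzymes may present the tags differently from YFP, and only making those fusions will tell us that.

So we can run the panel as planned. If the leaders are indistinguishable across triplicates, with both bands measurable and the controls behaving, we will hand them over as tied on this reporter, choose the easiest to clone, and start the enzyme fusions.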